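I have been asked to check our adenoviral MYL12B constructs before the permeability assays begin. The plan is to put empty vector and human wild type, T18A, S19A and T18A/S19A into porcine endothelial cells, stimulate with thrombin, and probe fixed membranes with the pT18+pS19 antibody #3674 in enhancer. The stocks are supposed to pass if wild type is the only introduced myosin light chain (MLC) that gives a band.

That rule would make me discard a good S19A stock. The mutant still gets phosphorylated at T18, and that one phosphate is enough for #3674 on a blot. I should expect bands from introduced wild type and S19A, and none from introduced T18A or the double mutant. The substituted alanine might be what allows binding.

I need a phosphate count, so alongside the ordinary gel I will load 3.5 μg of each lysate on 10% gels with 30 μM Phos-tag and 60 μM MnCl2. They get 30 minutes in transfer buffer with 2 mM EDTA and 15 minutes without, followed by transfer and fixation. One membrane gets #3674, and its twin gets a total-MLC antibody, which also shows whether the silent mutants are expressed. Reading upward gives zero, one and two phosphates. Endogenous MLC can turn up in any lane, so I will locate it using empty vector.

I am rewriting the rule: S19A passes this check if its signal runs with one phosphate and is missing from T18A/S19A.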